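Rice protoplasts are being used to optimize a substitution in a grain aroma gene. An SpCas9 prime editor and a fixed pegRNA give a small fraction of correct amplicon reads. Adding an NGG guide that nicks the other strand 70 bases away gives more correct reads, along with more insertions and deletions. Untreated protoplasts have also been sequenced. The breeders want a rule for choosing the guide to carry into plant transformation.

Start from how each read arises. Nicking the unedited strand after the edit is written encourages repair to copy the edit. Nicking it while the pegRNA nick remains open can produce a break and an indel. A guide that requires the edited sequence therefore favors the first outcome.

That requirement forces its protospacer or PAM to overlap the edit, leaving few possible positions. With equal base frequencies, NGG occupies one position in sixteen, so often none fits. Admitting NAG, which SpCas9 recognizes weakly, makes that one in eight.

It follows that we should scan the edited sequence, opposite the pegRNA protospacer, for both PAMs and test these PE3b guides first, at any nick distance. Distal mismatches discriminate poorly, so we favor new PAMs or edits within about ten bases of the PAM.

If B and T are the correct, indel-free fractions in untreated and treated samples, only 1 − B was available to convert, giving correction = (T − B)/(1 − B). NAG guides are little tested and may be inactive, so we require replicated improvement over the pegRNA alone. We then maximize correction per indel below our indel ceiling, or omit the nick if nothing passes.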